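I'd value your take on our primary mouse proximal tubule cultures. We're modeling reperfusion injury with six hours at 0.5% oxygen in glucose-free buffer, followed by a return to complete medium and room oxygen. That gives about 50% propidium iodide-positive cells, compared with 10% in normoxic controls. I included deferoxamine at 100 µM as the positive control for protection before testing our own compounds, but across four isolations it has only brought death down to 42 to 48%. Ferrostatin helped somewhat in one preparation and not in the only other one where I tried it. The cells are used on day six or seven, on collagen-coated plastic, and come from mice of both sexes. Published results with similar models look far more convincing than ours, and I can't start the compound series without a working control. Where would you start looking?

I'd start by finding out when the cells die. My best bet is that much of your death is ATP-depletion necrosis during the six hours without glucose, leaving little iron-dependent injury to rescue. Four similar results suggest deferoxamine's effect really is small under these conditions, while two ferrostatin runs can't settle much.

Measure propidium iodide at the end of hypoxia, before changing the buffer, then 2, 6 and 24 hours after reoxygenation. Collect the buffer for LDH, since the change removes dead cells, and include normoxic wells in the same buffer. If most death precedes reoxygenation, try two, three and four hours of hypoxia. Alternatively, 2 to 5 mM glycine during hypoxia alone suppresses early membrane rupture and may let more cells reach reoxygenation.

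If death mainly comes afterward, look at drug exposure. Deferoxamine enters slowly, so preload fresh drug for three to four hours and include it in both the buffer and recovery medium. Check it in normoxia too, as toxicity could offset protection. I'd run 1 µM ferrostatin-1 and 200 to 500 nM liproxstatin-1 alongside, and favor liproxstatin as the control because it is more stable than ferrostatin and avoids iron starvation.

Third, your cultures may vary in ferroptosis sensitivity. Female mouse proximal tubules are more resistant in vivo, so check whether sex tracks with your two ferrostatin results. Optimize in males at a fixed confluence and culture day, then test females separately. Keep one serum lot, because selenium and vitamin E both suppress ferroptosis.

On the same isolation, titrate RSL3 from about 0.03 to 3 µM with and without each inhibitor. Clean rescue there, with none after hypoxia, means the drugs work and your injury is largely nonferroptotic. In that case, screen with RSL3 if your compounds target ferroptosis, and confirm hits in freshly isolated tubules, which retain more of their oxidative metabolism. If you want general cytoprotection, keep your model and validate glycine as the control, reading at the end of hypoxia.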